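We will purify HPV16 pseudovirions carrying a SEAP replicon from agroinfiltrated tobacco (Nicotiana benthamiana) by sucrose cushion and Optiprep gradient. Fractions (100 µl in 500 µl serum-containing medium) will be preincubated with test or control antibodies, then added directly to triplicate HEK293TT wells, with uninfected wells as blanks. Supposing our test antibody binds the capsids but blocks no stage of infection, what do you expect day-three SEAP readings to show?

Wells given the test antibody should show about the same SEAP activity as those given a non-neutralising control antibody. For fractions containing infectious particles, both should be above the uninfected blanks.

SEAP is produced when a particle enters a cell and delivers its reporter DNA to the nucleus. An antibody that binds the capsid but leaves attachment, entry, uncoating and trafficking intact does not interrupt this sequence. Three days is a suitable time for the secreted enzyme to accumulate. Absolute readings will vary with each fraction's particle content, so antibodies should be compared within the same fraction.

Free replicon DNA carried through purification could in principle give a signal that no antibody would block. To matter, however, it would have to survive the plant extract, accompany the capsids through both the cushion and the gradient, withstand serum nucleases and then enter cells in quantity. No transfection reagent is present, and HEK293TT cells take up naked DNA very inefficiently. Its contribution should therefore be negligible beside delivery by capsids, and it does not alter the prediction.

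The test antibody should give roughly 100% of the negative-control signal after blank subtraction, within the scatter of the triplicates. If your controls include a neutralising HPV16 antibody, that should bring the signal down towards the blanks. The test antibody would then be correctly scored as non-neutralising despite its binding.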